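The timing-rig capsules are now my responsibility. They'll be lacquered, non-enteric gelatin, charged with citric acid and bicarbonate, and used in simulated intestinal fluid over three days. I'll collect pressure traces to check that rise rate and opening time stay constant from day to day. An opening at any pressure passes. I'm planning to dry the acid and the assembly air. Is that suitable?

I'd hesitate if these needed a forceful burst, because drying the acid in such capsules delays opening and forfeits over half the pressure. But any opening pressure passes here, so that loss costs me nothing. I need repeatable timing, and undried acid would let it drift during storage.

I'll therefore proceed as planned. The acid gets three nights of vacuum drying at 55 °C and a week of desiccation. Then I'll assemble and seal in foil at 15–19% relative humidity, storing at room temperature with no sachet to embrittle the gelatin.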